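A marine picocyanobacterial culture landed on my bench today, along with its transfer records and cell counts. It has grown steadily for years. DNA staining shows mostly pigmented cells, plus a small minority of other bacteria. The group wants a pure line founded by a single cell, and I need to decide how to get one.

Mixed counts like these arise because heterotrophs accompany cyanobacteria through transfers and often sustain them. Diluting removes that support, while pour plating probably lets contaminants swim to colonies. I'll therefore embed live helper bacteria in soft agar, lay a 0.2 µm filter on top, and spot roughly one cyanobacterium per drop. Drying every drop completely is essential to immobilize contaminants, and the helpers' chemistry will still work through the pores. If colony numbers match the cells I deposited, that supports single-cell origin. I'll still test each pick for heterotrophs.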